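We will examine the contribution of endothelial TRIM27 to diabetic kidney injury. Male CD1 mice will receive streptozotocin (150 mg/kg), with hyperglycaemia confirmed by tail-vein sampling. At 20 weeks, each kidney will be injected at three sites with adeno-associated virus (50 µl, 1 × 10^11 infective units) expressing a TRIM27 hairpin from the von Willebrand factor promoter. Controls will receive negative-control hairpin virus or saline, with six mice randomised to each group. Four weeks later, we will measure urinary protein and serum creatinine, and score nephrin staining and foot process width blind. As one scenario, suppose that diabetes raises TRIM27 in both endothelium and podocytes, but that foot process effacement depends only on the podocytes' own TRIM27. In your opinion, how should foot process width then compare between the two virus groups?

In your scenario, foot process width can improve only if the treatment lowers TRIM27 in podocytes, so the main question is whether the hairpin acts there. Direct injection exposes several cell types to virus, and tissue-specific promoters can leak, partly through weak transcription from the viral terminal repeats. Podocyte silencing could then look like a benefit of endothelial knockdown.

To change your result, however, the virus would have to enter a substantial share of podocytes across the sampled glomeruli and make enough hairpin to suppress TRIM27 in them. Parenchymal injection mostly exposes tubular and interstitial cells near the needle tracks, and podocytes are generally difficult to transduce with common AAV serotypes. The von Willebrand factor promoter adds a second barrier, since podocytes do not normally use it. Scattered weak expression is possible, but enough to shift mean foot process width is unlikely.

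I also considered whether healthier endothelium might lower podocyte TRIM27 indirectly, through altered signalling between the cells. That would require endothelial TRIM27 to be a major driver of podocyte TRIM27, which your scenario does not propose. The podocytes remain exposed to the same hyperglycaemia in both groups, so their stimulus should persist.

I would therefore expect foot process width to be about the same with the TRIM27 hairpin as with the control hairpin, with both groups remaining effaced relative to healthy mice. Urinary protein could still improve somewhat through the endothelial part of the filtration barrier. Co-staining TRIM27 with endothelial and podocyte markers would confirm that knockdown occurred where you intended, which matters for interpreting an unchanged width, but the design should give the expected result as it stands.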